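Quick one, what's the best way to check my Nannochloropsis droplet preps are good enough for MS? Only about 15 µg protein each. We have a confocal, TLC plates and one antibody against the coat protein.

The best check is a short trial MS run on about 1 µg of each prep, alongside total lysate from the same culture. It reports on every contaminating compartment, which one antibody cannot, and 15 µg is ample for most facilities. I'd screen the preps first in this order.

1. Look at a few microlitres of fresh prep on the confocal with BODIPY 493/503 at about 1 µg/mL, collecting chlorophyll fluorescence at roughly 650 to 720 nm. You want round droplets with almost no red fragments or intact cells. They float, so focus near the top of the chamber.
2. Run TLC on the lipid removed during delipidation, which costs no protein. Hexane, diethyl ether and acetic acid at 70:30:1 should show overwhelmingly TAG. On a second plate, use chloroform, methanol and water at 65:25:4, with whole cell lipid alongside. Obvious MGDG and DGDG indicate plastid membranes, while a little phospholipid or betaine lipid is expected from the monolayer.
3. Blot 0.5 to 1 µg against equal protein from total lysate, plus five and ten times as much lysate. Look for a strong coat protein band. Enrichment is reassuring, but don't reject a prep on that ratio alone. With starved, harshly broken cells, a usable prep can show little or none, possibly because the lysate is already rich in coat protein and contaminants dilute it in the droplet fraction.

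That leaves at least 10 µg for the real run. In the trial data, the coat protein should be among the strongest signals, with light-harvesting proteins, Rubisco, mitochondrial ATP synthase and histones depleted relative to lysate. Traces of them are normal. If a trial run isn't possible, clean images, clean TLC and a strong coat protein band are enough to go ahead.

If a prep is green or rich in galactolipids, refloat it once or twice before delipidating, trying 150 mM salt and accepting some loss. Use low-bind tubes and ask about SP3 cleanup, since tiny acetone pellets are easily lost. Submit at least three biological replicates with matched lysates, so you can judge candidates on both abundance and enrichment.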